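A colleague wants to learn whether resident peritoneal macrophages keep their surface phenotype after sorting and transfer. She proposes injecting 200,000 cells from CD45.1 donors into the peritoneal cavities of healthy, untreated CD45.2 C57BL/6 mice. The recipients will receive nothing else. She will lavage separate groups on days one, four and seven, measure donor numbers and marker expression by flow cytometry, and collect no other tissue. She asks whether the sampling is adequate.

The sampling suits the question. Lavage alone becomes misleading when recipients have first been given clodronate liposomes. Even a small intraperitoneal dose removes most Kupffer cells, and resident macrophages transferred into depleted mice reach the omentum within eight days. An experiment assigning a function to cavity cells under those conditions needs other tissues examined.

Her recipients keep their own macrophages and receive no inflammatory challenge. In such mice, resident donor cells barely enter the omentum over this period, and there is no depleting treatment to affect the liver. The ordinary procedure will serve.

1. Collect cells from untreated donors and sort the F4/80-high residents, keeping them cold and sterile. Check purity and viability so that the injected number represents live macrophages.

2. Stain an aliquot with the full panel before transfer. This provides the starting phenotype against which later samples will be judged.

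3. Inject 200,000 cells intraperitoneally in the same volume of sterile PBS for every mouse. Spread each donor preparation across the three harvest groups so that differences between sorts are not mistaken for changes over time.

4. On days one, four and seven, lavage with a fixed volume of cold buffer. Record the volume recovered, since uneven collection changes cell yield.

5. Gate live single cells and distinguish donor from host with CD45.1 and CD45.2. Use a mouse that received no cells to set the donor gate, and use counting beads for absolute numbers.

6. Compare F4/80, TIM4 and her other markers between donor and host macrophages in each tube. Keep instrument settings consistent across days so that comparisons with the starting aliquot are meaningful.

7. Report the number and phenotype of donor cells recovered from the cavity, treating each recipient as one replicate.

She should go ahead with the week of lavage sampling as written, without adding an omental harvest.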